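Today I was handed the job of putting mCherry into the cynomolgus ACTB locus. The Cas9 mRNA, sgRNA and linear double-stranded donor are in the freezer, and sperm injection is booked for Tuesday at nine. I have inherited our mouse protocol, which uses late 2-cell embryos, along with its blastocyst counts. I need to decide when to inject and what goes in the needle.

I cannot borrow the mouse timing, because cynomolgus knock-in tends to fall steeply after the first division. Chasing their later genome activation to four cells would probably cost me even more. I will therefore check from three on Tuesday afternoon and inject zygotes showing two pronuclei.

To curb competing end joining, I will add CasRx mRNA at 100 ng/µl and three POLQ guides at 50 ng/µl each, keeping some sibling zygotes for control guides.

Support for this timing is slim, but I would only switch if later injections beat my own parallel zygotes.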